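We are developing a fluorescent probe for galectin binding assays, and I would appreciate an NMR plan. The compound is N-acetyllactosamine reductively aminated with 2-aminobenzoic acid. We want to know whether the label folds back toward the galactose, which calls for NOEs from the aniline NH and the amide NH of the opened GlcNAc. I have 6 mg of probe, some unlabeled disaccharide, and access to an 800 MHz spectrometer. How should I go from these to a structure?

Most people would estimate exchange from generic constants and work at pH 7.5 to 8, but that risks losing the aniline restraints. That proton probably exchanges through protonation even in mildly alkaline water, while the sugar amide can outlast predictions. Tenfold errors in both constants can shift the calculated optimum by a full unit, so find it experimentally.

1. Dissolve the probe in 95% H2O and 5% D2O. Make pH 9.4 your first candidate. This value comes from one hyaluronan derivative, and your sugar, buffer and temperature may move it.

2. At the temperature planned for the NOESY, acquire 1D spectra from pH 6 to about 10. Half-unit steps will do up to 8.5, followed by steps of about 0.2. Continuing past 9 is the most important part of this plan.

3. Track each linker NH separately. An exchange rate k contributes roughly k/π hertz of linewidth. Record the NOESY where the less favorable signal is best, and try cooling if it remains marginal.

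4. Assign proton and carbon shifts at that pH and at pH 6. Negligible differences support using the structure at your assay's neutral pH. Substantial differences mean that any folding you see might belong only to the alkaline form.

5. Compare the probe's shifts with those of the unlabeled disaccharide at pH 6. Keep that reference out of base, where it can epimerize or degrade. If the galactose shifts are unchanged, use its known conformation.

6. Restrain the opened GlcNAc with its own NOEs and three-bond couplings. Fit an ensemble, because one conformer is unlikely to represent this flexible chain.

7. Measure the NH shifts at several temperatures. An aniline coefficient of small magnitude, around −2 to −3 ppb/K, suggests a hydrogen bond to the ortho carboxylate.

If you change labels, repeat the screen, especially for the 3- and 4-amino isomers, which cannot make that bond.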